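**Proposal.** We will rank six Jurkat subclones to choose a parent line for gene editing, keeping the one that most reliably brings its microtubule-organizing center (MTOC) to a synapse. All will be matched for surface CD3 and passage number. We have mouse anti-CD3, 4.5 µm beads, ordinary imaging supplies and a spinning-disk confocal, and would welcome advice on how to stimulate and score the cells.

**Review.** Unequal receptor levels would ordinarily trouble me, but matching for CD3 deals with that. What matters more is whether the cells can relocate the target that you measure to. Selecting for closeness rewards every process that closes the gap, including pulling the target in.

Jurkat cells can efficiently engulf 4.5 µm anti-CD3 beads, and an internal bead can rest near the MTOC without a surface synapse. With beads, you could therefore bank the most avid eater in the belief that it was the best polarizer, and build every edited line on it.

Stimulate on flat glass instead. Coat chambers with 25 µg/ml anti-mouse IgG for an hour at 37°C. Incubate cells with 1 µg/ml mouse anti-CD3 for 20 minutes on ice, give them 15 minutes in the chambers at 37°C, and fix with warm 4% paraformaldehyde. Stain with phalloidin and rabbit anti-tubulin, and collect z-stacks of at least 70 cells per subclone from random fields. Rank by the fraction whose MTOC is both centered and at the glass in xz and yz views.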